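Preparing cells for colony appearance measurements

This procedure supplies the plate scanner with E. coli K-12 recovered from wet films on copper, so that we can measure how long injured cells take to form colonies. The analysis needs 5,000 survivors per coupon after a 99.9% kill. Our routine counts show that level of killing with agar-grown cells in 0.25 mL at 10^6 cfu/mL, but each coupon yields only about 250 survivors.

1. Harvest additional agar plates into 1/500 nutrient broth. Broth-grown cells withstand copper better, so using them would change the treatment whose aftermath you are measuring.

2. Keep the established contact time. Shortening it would supply survivors of a milder kill.

3. Calculate density = required survivors × 10^R / film volume, where R is the log reduction. Here, 5,000 × 1,000 / 0.25 gives 2 × 10^7 cfu/mL. Allow extra for handling losses.

4. Add no exposure time to offset copper binding. Binding estimates can predict protection that fails to appear on solid copper, where R seems about level across 10^5 to 10^9 cfu/mL.

5. Validate before scanning, because support is slim and experience varies between laboratories. Test three densities in parallel from at least three independent cultures. Obtain R = log10(control count / copper count) with time-matched inert coupons, and check that the confidence interval for its slope against log10 density excludes an important shift.

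6. Confirm that copper-exposed recovery broth spares a small inoculum as well as saline and fresh broth do. Continuing injury would distort colony timing.

7. Record the modified inoculum so that others can repeat the work.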